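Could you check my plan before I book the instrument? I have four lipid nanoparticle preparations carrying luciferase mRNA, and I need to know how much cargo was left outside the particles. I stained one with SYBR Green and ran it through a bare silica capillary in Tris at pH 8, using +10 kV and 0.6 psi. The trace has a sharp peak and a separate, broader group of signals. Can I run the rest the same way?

Yes, keep those settings. They cause trouble when the cargo is plasmid DNA, because free plasmid travels with the stained particles. That case calls for suppressed electroosmotic flow and reversed polarity. Your particles carry mRNA, and free mRNA resolves from them under the positive voltage you are already using.

Spike one aliquot with your transcript to confirm which peak is free cargo. Then run all four preparations on bare silica at +10 kV and 0.6 psi, and convert that peak's area to concentration with mRNA standards in matching buffer.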